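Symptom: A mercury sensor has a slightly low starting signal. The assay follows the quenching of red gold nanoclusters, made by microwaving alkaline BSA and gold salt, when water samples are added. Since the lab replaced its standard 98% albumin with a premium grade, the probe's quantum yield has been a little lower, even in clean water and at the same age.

Likely cause: The premium albumin may be defatted, so read its label. Bound fatty acids enhance cluster emission, and further refining will not restore them.

Remedy: Return to non-defatted BSA of at least 98% purity, as cruder protein costs more brightness. Alternatively, give defatted BSA six equivalents of palmitic acid (23 µg per mg of protein, in ethanol) before or directly after synthesis, for roughly a quarter more yield.

Verification: Compare with an equally old, ethanol-only control. Effects on mercury response are unknown, so repeat your calibration.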